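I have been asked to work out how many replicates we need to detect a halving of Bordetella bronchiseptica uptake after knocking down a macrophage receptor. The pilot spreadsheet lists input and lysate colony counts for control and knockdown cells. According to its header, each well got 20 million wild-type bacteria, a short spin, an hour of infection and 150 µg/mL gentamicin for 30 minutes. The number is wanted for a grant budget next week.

Before using the pilot variance, I need to know whether halving uptake would halve these counts. At 0.01% recovery, I would have 2,000 bacteria inside control cells and 1,000 after knockdown. If another 0.1% survived outside and stayed attached, I would be comparing 22,000 with 21,000. My calculation would then promise power that we do not have.

This organism can need about 1 mg/mL when exposure is so brief. That estimate may not transfer to our strain, so I will ask for the whole inoculum to be tested without cells at 0.25, 0.5, 1 and 2 mg/mL for half an hour. We will rinse out the antibiotic, plate each entire sample, and take the lowest concentration that gives blank plates every time.

The spin should go too, since it hastens cytotoxicity and leaky macrophages let gentamicin reach their contents. I want lactate dehydrogenase release no higher than in uninfected wells. Then we can redo the pilot, and I will size the experiment from the day-to-day variation in the log ratio of knockdown to control recovery.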